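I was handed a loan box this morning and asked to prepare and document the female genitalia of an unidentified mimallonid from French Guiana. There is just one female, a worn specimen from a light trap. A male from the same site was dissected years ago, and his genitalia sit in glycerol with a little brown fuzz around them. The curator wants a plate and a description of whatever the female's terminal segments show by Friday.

My habit is to clean, extend and then reach for the camera, but that fuzz makes me pause. If it consists of deciduous setae, males of this kind may leave them in females, and she may well have mated. They would lie loose in pouches beside her papillae anales, looking like dirt. Simply extending her could push most of them out, and I would describe nearly empty pouches without knowing that I had emptied them. The picture I can never retake is the retracted one, so it must be fit for the plate.

I will start with him, disturbing as little as possible while I photograph setae at the valve bases, in any membranous pockets and in the glycerol. She gets different tools and dishes, or a match could be my own contamination.

Once macerated, she goes gently into clean water. I must not brush, squeeze or flush yet, though I can lift off scales that hide the tip. I will shoot submerged ventral and dorsal stacks, then write down where each pouch lies and how full it is, with sides given as the moth's.

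I still need extension to see how the pouches meet the apophyses posteriores. I will brush slowly rearward while she is soft, watching through the microscope, with left and right microvials ready. Then I will repeat the views and look for losses. Cleaning, light staining and final pictures come last, with any sacs left attached. The vials stay with her glycerol preparation.

Next I will compare the length, thickness and shape of recovered setae with his and her own, and look for sockets suggesting that they grew in place. Before calling her asymmetrical, I must examine both pouch walls, keeping anatomy and contents apart in my description.

Evidence for this loss is scant, and I may find nothing, in which case I carry on normally. If the images differ, both go on the plate. Matching setae would suggest transfer but would not establish function, number of matings or conspecificity, and empty pouches would not prove her unmated.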